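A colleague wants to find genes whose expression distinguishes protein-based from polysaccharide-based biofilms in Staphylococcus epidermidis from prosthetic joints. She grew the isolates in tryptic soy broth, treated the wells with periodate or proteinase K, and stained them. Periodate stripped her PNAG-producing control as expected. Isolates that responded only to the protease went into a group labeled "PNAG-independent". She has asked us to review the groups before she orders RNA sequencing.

Detachment data arise when a reagent breaks something that holds the cells in place. Periodate opens sugar rings without cutting the backbone, which probably explains why some PNAG-dependent biofilms survive it. If those biofilms also need protein, they give exactly her pattern. Her control cannot exclude this, since a reference may detach while other PNAG-dependent films stay put. The "PNAG-independent" group could therefore contain mixed matrices, blurring the expression comparison.

She should retype the isolates under the growth conditions planned for sequencing.

1. Wash replicate biofilms, setting aside any with biomass near background. Include known PNAG-dependent and PNAG-independent strains.
2. Add the decisive treatment, the PNAG-cleaving enzyme dispersin B, at 20 µg/ml for 30 minutes at 30°C.
3. Give separate wells proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C. Pair every treatment with its own buffer control.
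4. Stain with crystal violet, subtract blanks, and calculate percentage removal as 100 × (1 − treated/control). Judge it against replicate scatter and the reference strains.
5. Confirm production by boiling equal cell amounts in 0.5 M EDTA for five minutes, digesting the supernatant with proteinase K, and dot blotting with anti-PNAG antibody.

Isolates removed by both enzymes need their own mixed group, and those removed only by dispersin B are PNAG-dependent. Her independent group should keep only blot-negative isolates removed by the protease alone. A positive blot with that pattern means PNAG is present without a demonstrated structural role. Isolates that nothing removes remain unresolved.

Her groups may survive unchanged, because some labs find no periodate resistance and no general error rate is known. She can check by including 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5, for two hours at 37°C, and looking for blot-positive isolates that resist it but detach with dispersin B.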